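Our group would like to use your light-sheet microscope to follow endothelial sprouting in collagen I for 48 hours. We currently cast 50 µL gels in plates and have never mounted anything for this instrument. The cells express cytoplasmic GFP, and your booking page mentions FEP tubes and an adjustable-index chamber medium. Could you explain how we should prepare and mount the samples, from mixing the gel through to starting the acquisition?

I would cast the gel directly in an FEP tube, since soft collagen rarely survives transfer. Start with endothelial spheroids in tubing of about 1.5 to 2 mm bore, checking the holder fit before cutting.

- The day before, make hanging-drop spheroids of about 500 cells in medium with 0.25% methylcellulose. Flush the tubes with 70% ethanol, then sterile water. Collagen grips FEP poorly, so coat them with fresh dopamine (2 mg/mL in 10 mM Tris, pH 8.5) for an hour, rinse well and dry.
- For 200 µL of 2.5 mg/mL gel, mix 125 µL of 4 mg/mL rat tail collagen with 20 µL of 10x PBS on ice. Neutralize to pH 7.4 with 1 M NaOH (usually about 3 µL), add water to 180 µL, then add about 40 spheroids in 20 µL of PBS.
- Draw 30 µL into each tube without bubbles. Set for 30 to 45 minutes in a humid dish at 37°C, turning the tubes for the first few minutes to keep spheroids off the wall.
- Top up with medium containing 25 to 50 ng/mL VEGF, and support the gel with a bottom plug of 1.5% low-melting agarose. Choose spheroids within 1 to 2 mm of the medium, since nutrients cannot cross the wall.
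- Warm the chamber for an hour with 5% CO2. Keep its medium near index 1.34, which matches both FEP and collagen, so you should need no additive. If the tube is open to the bath, use complete medium with VEGF there too.
- Mount the tube, let it settle for 30 minutes and align the sheet. Start with low 488 nm power, 20 to 50 ms exposures and 2 µm steps every 15 to 20 minutes, leaving 200 µm around each spheroid for growth.

Before booking, try a few tubes in your incubator for 48 hours beside your usual plate gels. If they contract, use fewer spheroids or 3 mg/mL collagen. If they sprout poorly, shorten the gel column.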